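Rounded cells and no vessels are what the inhibitor DAPT leaves in stem cell cultures given added growth factors. Without those supplements, the same drug leaves a network covering a normal area, although untreated controls look alike in both media. I take from this reading that an effect can depend on a background condition that nobody thought of as a treatment.

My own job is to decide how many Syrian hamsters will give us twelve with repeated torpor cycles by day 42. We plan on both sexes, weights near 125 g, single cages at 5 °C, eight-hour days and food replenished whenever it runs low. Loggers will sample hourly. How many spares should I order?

Ordering spares treats failure as chance, but when every subject lacks the same enabling signal, replication just repeats the negative. Cold corresponds to the drug here, and scarcity to the supplement that lets its effect show. With constant food, I would get few hibernators and blame the stock. I need only the permissive condition, since I am not screening anything.

Syrian hamsters take roughly three months when fed freely, but almost all begin around day 31 when rationed. I will seek approval for three weeks of acclimation, followed by hoard removal and daily portions of 10 g, 5 g and then 3 g, with daily welfare checks. Lasting cycles depend on starting at about 115–135 g, and apparently on that full acclimation. Because entry does not guarantee cycling, I will pilot the schedule with our food and set a modest surplus from the fraction that repeatedly rewarms.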